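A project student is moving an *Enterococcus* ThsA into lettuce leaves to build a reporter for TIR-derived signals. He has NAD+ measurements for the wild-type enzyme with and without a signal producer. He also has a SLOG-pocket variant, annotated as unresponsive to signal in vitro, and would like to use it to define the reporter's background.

NAD+ loss reflects resting as well as stimulated activity, and a sensor domain may govern both.

**Why might the variant misreport background?** Pocket damage may release the enzyme, making it autoactive or even lethal. In vitro insensitivity cannot exclude this in leaves.

**Which comparison decides?** Express variant and wild type separately in lettuce, without producer, at matched protein levels. Lower NAD+ with the variant indicates autoactivity.

**When is it simply signal-blind?** Resting activity must not rise, and producer must add nothing. Evidence for autoactivity comes from another ortholog and host, so he must test his own.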